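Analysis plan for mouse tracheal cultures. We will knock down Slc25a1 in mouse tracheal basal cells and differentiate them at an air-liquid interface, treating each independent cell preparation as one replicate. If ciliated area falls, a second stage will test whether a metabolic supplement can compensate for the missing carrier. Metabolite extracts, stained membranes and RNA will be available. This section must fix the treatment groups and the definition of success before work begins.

The rescue treatment will be expression of the plasma membrane citrate transporter SLC13A5 together with citrate in the medium. Every preparation will supply scramble cells, knockdown cells, knockdown cells with transporter alone, and knockdown cells with transporter and citrate. Empty vector will equalize viral load.

This choice rests on primary human airway basal cells, where the combination partly restores ciliated differentiation after SLC25A1 knockdown and the transporter alone does nothing. In those cells, ACSS2 overexpression plus acetate deepens the defect, although ACSS2 raises total acetyl-CoA in basal cells. Neither outcome can be assumed for mouse, so citrate is our starting point, and we will verify that intracellular citrate rises before interpreting it.

The endpoints will be ciliated area and Foxj1 mRNA at about three weeks, compared within preparations. Acetyl-CoA will not count toward success. Any acetate bypass added later will compare ACSS2 with empty vector in both scramble and knockdown cells, at matched viral load and acetate.

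We will report rescue if both endpoints improve over knockdown alone, even if they remain below scramble.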